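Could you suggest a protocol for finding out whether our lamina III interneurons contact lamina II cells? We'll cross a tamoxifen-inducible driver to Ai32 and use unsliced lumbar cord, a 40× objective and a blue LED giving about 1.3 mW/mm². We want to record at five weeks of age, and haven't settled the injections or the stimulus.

Your stimulus depends on a protein whose production you start yourself. Throwing a genetic switch is quick, but stocking a cell with the product can be slow. If you inject just a week ahead, the interneurons may glow yet barely depolarize, probably for lack of accumulated opsin, and a real pathway will seem absent.

Give tamoxifen at P14, because induced Ai32 takes about three weeks to become effective. That figure rests on a single dorsal horn line, so confirm that your labelled cells spike from rest.

Try them at 0.1, 2 and 10 Hz. Even with constitutive drivers, Nts-Cre cells in unsliced cord often fail at 2 Hz, whereas calretinin and parvalbumin cells in differently lit slices follow 10 Hz, for untested reasons. Begin mapping with ten 5 ms pulses at 0.1 Hz, and seek confirmation of short, steady-latency inputs with tetrodotoxin plus 4-aminopyridine.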